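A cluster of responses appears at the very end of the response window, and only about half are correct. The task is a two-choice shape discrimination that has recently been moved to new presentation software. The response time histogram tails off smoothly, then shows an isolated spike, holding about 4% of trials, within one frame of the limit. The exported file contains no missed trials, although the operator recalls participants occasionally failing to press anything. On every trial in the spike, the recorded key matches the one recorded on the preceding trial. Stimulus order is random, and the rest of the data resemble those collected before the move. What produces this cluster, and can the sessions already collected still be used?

These are almost certainly timeouts being saved as responses. The new software probably does not clear its response variable between trials, so when nobody presses, it writes the previous key with the time at which the window closed. Because stimulus order is random, that key is correct half the time. Real last-moment guesses would be spread over many frames and would not always repeat the previous key.

To confirm it, run a few trials yourself, alternating between pressing a key and letting the window expire. The unanswered trials should reappear in the spike. If the raw log shows them as missed but the export does not, the export step is filling blanks with the previous value. Fix whichever is responsible, so that key, response time and accuracy start each trial as missing and timeouts get their own flag, then repeat the test.

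The existing sessions should be usable after recoding a copy of the data:

- If raw keyboard events were saved, mark every trial without a keypress as a miss.
- Otherwise, mark trials that fall within one frame of the limit and repeat the previous key. You will lose very few real responses, since the tail is thin there.
- Treat these as you treated misses before the move, and report the rule and the number affected. For sequential analyses, also drop the following trial, because its previous response is fictitious.
- Compare each participant's recovered miss rate with the earlier data and apply your usual exclusion threshold, since 4% overall could hide one or two people who missed many trials.

If you fit response time models, treat the misses as responses not made by the deadline, because simply deleting them shortens the tail. It is also worth leaving the very first trial unanswered in your test, as it has no previous key to inherit and may be stored with a default value that your recoding rule would overlook.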